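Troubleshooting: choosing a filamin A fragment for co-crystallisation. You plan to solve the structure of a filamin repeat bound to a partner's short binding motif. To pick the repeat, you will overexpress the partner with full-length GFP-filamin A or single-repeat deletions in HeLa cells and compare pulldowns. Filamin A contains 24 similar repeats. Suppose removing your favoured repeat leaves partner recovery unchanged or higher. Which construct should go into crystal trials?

Test the favoured repeat by itself before abandoning it. Purify it unmutated and compare binding to the purified partner with its motif intact and disabled. Motif-dependent binding establishes a direct site.

Deletions can hide such sites. Removing R8 from talin1 raises Caskin2 recovery in COS-7 overexpression pulldowns, although that domain binds Caskin2 directly. It remains to be seen whether your filamin pair does likewise, in which case the deletion would steer you away from a usable complex.

To interpret the lysate result, run GFP, wild-type and deletion baits with both partner versions. Verify similar partner inputs and divide recovery by captured bait. If this reveals a loss, the repeat contributes. If the disabled partner binds, suspect stickiness or a second interface. If motif-dependent binding persists or rises, test fragments covering other repeats, including an expected non-binder. Confirm hits with purified protein, since lysate interactions can be indirect.

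Set up crystal trials with a repeat that binds the motif on its own, even if deleting it never weakened the band.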